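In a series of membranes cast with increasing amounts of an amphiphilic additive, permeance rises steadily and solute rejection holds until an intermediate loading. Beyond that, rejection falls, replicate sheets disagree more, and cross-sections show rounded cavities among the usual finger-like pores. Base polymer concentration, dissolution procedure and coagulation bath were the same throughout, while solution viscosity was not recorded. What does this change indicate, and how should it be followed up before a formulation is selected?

The additive has most likely exceeded its compatibility limit. Above that loading it forms aggregates or separate droplets, in the dope or during coagulation, which leave rounded cavities and occasional skin defects. That would account for both the lower rejection and the scatter, so the extra permeance is probably partly leakage.

Trapped air is the next possibility, because amphiphiles stabilize bubbles and a more viscous dope degasses slowly. A viscosity change could also alter demixing and macrovoid shape, although that explains the poor reproducibility less well.

To separate these, remake the dopes just below, at and above the transition. Measure viscosity at casting temperature, leave sealed samples for 48 hours, and examine them for haze, layering and droplets under a microscope. Then cast each with and without thorough degassing. If degassing removes the cavities and restores rejection, air was responsible. Haze or droplets indicate incompatibility and usually call for less additive, though a clear dope can still segregate in the bath. If neither appears and viscosity shifts sharply, compare against a control of similar viscosity.

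If a hazy loading is worth keeping, try both warming and chilling sealed samples. Polyphenylsulfone with Pluronic F127 in NMP, for example, demixes on heating, and chilling to about −16 °C and returning to room temperature can clear it long enough to cast. Other systems may not respond this way.

Select a loading one step below the onset, leaving a margin for batch variation. Confirm it with three independent batches, measuring permeance and rejection after compaction and again after prolonged washing to reveal leaching. If more permeance is needed, adjust polymer concentration or bath conditions from there.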